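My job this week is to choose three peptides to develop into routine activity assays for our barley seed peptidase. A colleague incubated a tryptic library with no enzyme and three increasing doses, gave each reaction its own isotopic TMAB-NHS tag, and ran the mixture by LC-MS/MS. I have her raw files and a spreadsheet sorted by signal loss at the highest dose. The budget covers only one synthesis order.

Ordering the top three rows could buy me peptides that the enzyme barely cuts. TMAB-NHS preparations can carry impurities that iodinate Tyr and His or cyanylate Cys. If the tag on the highest dose does more of this than the control tag, those peptides climb the ranking through chemistry alone. A 30% loss in that channel would pass for weak cleavage with no enzyme action at all.

So I will search the raw files again, adding monoiodination (+125.897 Da), diiodination (+251.793 Da) and cyanylation (+24.995 Da). Could I just delete the modified hits? No, because the ordinary form is the one that lost material, and its side product might never be identified. Every sequence with Cys, Tyr or His has to leave the ranking, even if that costs half the sheet.

I will rank the survivors by 1 − enzyme intensity / control intensity and pick three that reach at least 60% with a steady dose trend. Before ordering, I want a repeat with the tags reassigned, to see that the losses follow dose. The excluded candidates remain untested.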